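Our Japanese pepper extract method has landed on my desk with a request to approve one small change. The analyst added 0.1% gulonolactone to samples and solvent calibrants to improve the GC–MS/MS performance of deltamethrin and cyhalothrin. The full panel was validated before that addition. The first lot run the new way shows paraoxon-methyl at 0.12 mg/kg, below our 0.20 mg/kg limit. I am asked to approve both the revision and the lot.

Better pyrethroid performance tells me nothing about the rest of the panel. The same additive, once mixed with herbal matrix, may depress paraoxon-methyl and fenchlorphos oxon to around half the response of their solvent calibrants. So I cannot lean on the familiar argument that oxons err high. This lot might contain 0.24 mg/kg, and it stays in quarantine. That is merely an estimate, since the interaction is unproven and its size may differ in our product.

The revision needs every analyte revalidated. At levels spanning each limit, I want triplicates of solvent standard, extract spiked after cleanup and sample spiked before extraction, each with and without the additive. Calling their background-subtracted responses A, B and C, I get the matrix effect from B/A − 1 and preparation recovery from C/B. Acceptance means C/A within 70–120% and RSD at or below 20%.

Should B/A drop for the oxons, reworking the extraction would miss the cause. I would try standard addition or a second injection without gulonolactone, prove it on a fresh spike at the limit, and then measure the lot again.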